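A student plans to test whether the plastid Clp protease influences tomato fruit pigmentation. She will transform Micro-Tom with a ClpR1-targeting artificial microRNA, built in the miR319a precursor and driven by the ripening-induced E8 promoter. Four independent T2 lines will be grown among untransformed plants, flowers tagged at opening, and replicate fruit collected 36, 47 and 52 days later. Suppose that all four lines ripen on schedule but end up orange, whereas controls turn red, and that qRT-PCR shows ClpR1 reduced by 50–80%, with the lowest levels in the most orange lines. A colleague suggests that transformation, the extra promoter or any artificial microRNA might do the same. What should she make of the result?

I picture a pericarp cell in one of these fruits. It grows with essentially normal plastids while E8 is largely quiet. As ethylene rises, the microRNA appears and ClpR1 message falls, just as the chloroplasts begin remodelling into chromoplasts. Over the following days the cell has less of this subunit for new Clp complexes, so turnover of plastid proteins, including carotenoid enzymes, can change while pigment is being laid down. Could I simply be catching that cell before it turns red? It would have to be substantially delayed, yet the flowers were tagged, ripening is on schedule and orange is the final colour.

Then I consider what else the cell has experienced, as the colleague does. Tissue culture and T-DNA insertion can cause mutations, but four independent events would hardly all produce the same colour, graded with ClpR1 level. An extra E8 promoter adds a few binding sites to a genome containing thousands for ripening regulators, and the microRNA adds a modest load to abundant processing machinery. If either were disruptive enough to block reddening, I would expect broader ripening defects. Neither normally turns tomatoes orange.

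The remaining possibility is that this particular microRNA also silences another gene, which could track its dose just as ClpR1 does. That would require close complementarity to a transcript that affects colour without altering ripening time. It is unlikely for a guide checked against the tomato genome, and the intended target is demonstrably reduced and acts in the organelle making the pigment.

I think she should take the result as good evidence that lowering ClpR1, and thus Clp protease function, alters fruit pigmentation. An unrelated-microRNA line or a second ClpR1 guide would add formal support, but the colleague's alternatives do not undermine that reading. HPLC would show whether the orange reflects more β-carotene, less lycopene or both.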